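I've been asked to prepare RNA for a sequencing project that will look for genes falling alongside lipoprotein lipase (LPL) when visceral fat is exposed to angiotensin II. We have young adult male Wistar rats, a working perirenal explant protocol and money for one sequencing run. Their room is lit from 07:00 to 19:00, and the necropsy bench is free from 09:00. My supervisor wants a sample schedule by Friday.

The gene list depends on LPL actually falling, so I need responsive tissue. Taking the 09:00 slot with fed rats is tempting, but that is only two hours into their day. It is an untested time, close to lights-on, when this suppression is missing despite a night of eating. Responsiveness seems to follow phospholipase C β4, which builds up later.

I'll book 13:00, six hours after lights-on, and take the rats in quick succession, noting each time. Chow stays in every cage, since fasting would undo the benefit. From each animal I'll freeze a scrap and divide the remaining perirenal fat between vehicle and 1 µM hormone for 18 hours, after identical preincubations.

This window rests on little evidence, so qPCR comes before sequencing. I'll pilot 07:00 against 13:00, comparing ΔΔCt, meaning LPL Ct minus reference Ct in treated tissue, less the same difference in vehicle. The spread will guide animal numbers. If the afternoon tissue doesn't respond, I'll check food access and blot the frozen scraps for the phospholipase before ordering libraries.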